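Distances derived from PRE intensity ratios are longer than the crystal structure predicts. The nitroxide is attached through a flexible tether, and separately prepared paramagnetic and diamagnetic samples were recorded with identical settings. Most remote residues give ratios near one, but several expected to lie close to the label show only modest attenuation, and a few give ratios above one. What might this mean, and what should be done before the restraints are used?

The likeliest explanation is that part of the paramagnetic sample is effectively diamagnetic, through incomplete labelling or nitroxide reduction. With 20% inactive protein, even a fully broadened residue gives a ratio near 0.2, so short distances are overestimated most. Ratios above one cannot normally come from PRE and suggest noise, overlap or sample mismatch.

Work through these checks before using the restraints:

1. Inspect amides within about 10 Å of the nitroxide, which should vanish. A common nonzero floor suggests an inactive fraction. If some vanish completely, labelling is probably adequate and label position or the reference becomes the main suspect.

2. Check attachment by intact mass and radical content by EPR spin counting, since mass alone will not reliably reveal reduction. Below about 90 to 95%, reduce the cysteine, desalt thoroughly and, for MTSL, relabel overnight with a tenfold excess of fresh reagent.

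3. Model the tether as a rotamer ensemble, measuring from the nitroxide and averaging the inverse sixth power of distance. A label pointing away can explain weak PREs on one face. Flexibility alone generally favours shorter apparent distances.

4. Overlay the spectra, match pH and normalise to remote residues. Their ratios near one argue against a large concentration error, so examine the high outliers for weak, shifted, doubled or overlapping peaks. Reducing the paramagnetic sample with about fivefold neutralised ascorbate for a few hours gives a better matched reference. If your tether is a phosphopantetheine arm, the acetylated MTSL analogue may hold it in two long-lived states despite a single mass, splitting nearby reference peaks and inflating their ratios. Compare the reference with the untagged spectrum, and replace it with the reduced sample if it shows new pairs.

5. Check the recycle delay and conversion. Paramagnetic samples recover faster, so short delays inflate ratios even with identical settings. Try 3 to 5 seconds, and use residue-specific diamagnetic linewidths and a realistic correlation time.

If the discrepancy persists, measure proton transverse PRE rates directly and try a second site before proposing a structural difference. Meanwhile, omit the outliers, allow about 4 Å either way, and avoid lower bounds based on weak attenuation.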